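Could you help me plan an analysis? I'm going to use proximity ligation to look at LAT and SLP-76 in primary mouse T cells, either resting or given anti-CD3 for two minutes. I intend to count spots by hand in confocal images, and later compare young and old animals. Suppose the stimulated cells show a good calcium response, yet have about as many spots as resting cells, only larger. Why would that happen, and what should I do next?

Your spots are amplified DNA products, made where two antibody probes lie close together. Products that the microscope cannot resolve are seen as one, so an unchanged tally would not establish unchanged association.

The pattern you describe can occur with endogenous STIM1 and Orai1 in cultured cells after store depletion. Its cause is unsettled. New pairs may crowd until their signals merge, or counting by hand may overlook extra spots. The flat count itself rests on little data, and results differ between labs for unknown reasons, with some seeing clear increases. For your proteins, treat it as a possibility to test.

1. Before comparing ages, run resting, anti-CD3 and single-antibody samples in one batch, ideally for three independent cell preparations. This comparison matters most, because it determines your readout.
2. Amplify every sample for the same time and keep all images below saturation.
3. Use particle analysis in Fiji. Try a single threshold for each experiment, leaving off watershed splitting and narrow size or shape limits, which could divide or exclude large spots. These settings are an unproven first attempt.
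4. Export count, area and intensity for every cell. Divide total spot area by count to get mean spot area, and regard that as a relative measure of proximity, without converting it to complexes.
5. Repeat the analysis at slightly higher and lower thresholds to make sure the answer survives.
6. See which measure most reliably separates stimulated from resting cells, and compare it with your calcium response. If none separates them, check the stimulation, antibodies and saturation before drawing a negative conclusion.

If area or intensity wins, make it primary for the age comparison. If automated counting wins, keep counting. If they are about equal, commit to one before you start that comparison, and report all three whichever you choose.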